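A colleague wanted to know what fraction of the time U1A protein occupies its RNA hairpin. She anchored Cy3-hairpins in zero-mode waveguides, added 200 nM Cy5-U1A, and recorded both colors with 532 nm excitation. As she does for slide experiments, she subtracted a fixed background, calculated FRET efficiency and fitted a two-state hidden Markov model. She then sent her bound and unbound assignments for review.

Fitting two states to E = A/(A + D) is standard, but it lets the acceptor intensity A signal binding even when the donor intensity D never moves. In waveguides, surface-stuck protein produces exactly that signal, even with green excitation alone. The model can then add false events and bridge real gaps, overstating occupancy.

She should look for acceptor drift beneath a level donor. Where acceptor baselines are flat, a midpoint cutoff is adequate. Otherwise, she should require a donor drop.

After correcting background and bleed-through, she should discard stretches where the donor falls to background, since blinks and bleaching imitate binding. She should take the median of each molecule's upper donor plateau as D0 and compute **M = A × (D − D0)²**, which stays near zero during sticking. Each trace needs its own threshold because wells differ in brightness. One eighth to one quarter of the bound level is a sensible start if it clears the noise, and frames above it count as bound.

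This score has had little validation, so she should confirm that a nonbinding hairpin with 200 nM Cy5-U1A yields essentially no events.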